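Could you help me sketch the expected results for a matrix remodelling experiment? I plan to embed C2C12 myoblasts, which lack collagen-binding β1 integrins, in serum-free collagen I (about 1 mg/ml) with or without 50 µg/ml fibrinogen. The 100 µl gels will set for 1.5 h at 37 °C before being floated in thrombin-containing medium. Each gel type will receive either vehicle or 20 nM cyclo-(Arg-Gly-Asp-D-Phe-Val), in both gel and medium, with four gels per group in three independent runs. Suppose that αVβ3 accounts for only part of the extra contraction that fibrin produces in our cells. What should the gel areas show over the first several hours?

Your cells have little direct grip on collagen, so fibrin should supply most of their traction. It will form as thrombin diffuses in after flotation, and with gels roughly a millimetre or two thick, that could produce an initial lag. The peptide is already inside, so it reaches the integrins before the fibrin forms.

One concern is that the peptide could reduce contraction by harming the cells. That would require substantial injury within hours, whereas 20 nM is far below the micromolar concentrations commonly used on cultured cells. Any rounding is more likely to reflect the intended loss of adhesion, so toxicity is an unlikely explanation.

The opposite concern is having too little. Each gel holds 2 pmol of peptide, while a rough allowance of 10,000 to 100,000 cells with 100,000 receptors each gives only 0.002 to 0.02 pmol of integrin. It won't run out, especially with more in the medium. Competition matters more, since fibrinogen is present at about 150 nM and fibrin offers clustered binding sites. The cyclic peptide binds isolated αVβ3 at low nanomolar concentrations and gets there first, so some inhibition is reasonable, but intact cells often need more for a full block. That could make the effect modest without reversing the order of the groups.

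Sketch all curves from 100% of starting area. The two collagen-only curves should stay high and nearly overlap. Collagen plus fibrin with vehicle should fall fastest and furthest. Collagen plus fibrin with peptide should lie between them, with larger areas than its vehicle control but smaller areas than collagen alone, and the gaps should develop over the first few hours. The remaining contraction can include both other receptors and unblocked αVβ3, so you would need to titrate the peptide to a plateau before treating the inhibited fraction as αVβ3's full share.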